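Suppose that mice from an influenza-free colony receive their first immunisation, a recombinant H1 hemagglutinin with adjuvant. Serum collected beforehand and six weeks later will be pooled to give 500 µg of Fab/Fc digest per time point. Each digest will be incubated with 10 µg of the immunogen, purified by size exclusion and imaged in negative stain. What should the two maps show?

Mice yield little serum, but pooling supplies the standard amount of digest here.

The design does ask bound partners to endure a separation, which tends to erase the weakest associations. In human vaccine studies, this probably explains why an antibody recalled from an earlier infection can be missing on the vaccine antigen yet visible on an older strain. That mismatch requires immune memory formed against a different, related protein.

These mice have none. The only hemagglutinin they will have met is the one used for imaging, so there is no earlier strain for recalled antibodies to prefer.

Expect essentially bare trimers before immunisation and, if the animals respond, Fabs at the dominant epitopes afterwards. Use the immunogen alone, incubate for 16–20 hours, purify and stain promptly. Collect 100,000–400,000 particles per sample and report the new sites as elicited by immunisation.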